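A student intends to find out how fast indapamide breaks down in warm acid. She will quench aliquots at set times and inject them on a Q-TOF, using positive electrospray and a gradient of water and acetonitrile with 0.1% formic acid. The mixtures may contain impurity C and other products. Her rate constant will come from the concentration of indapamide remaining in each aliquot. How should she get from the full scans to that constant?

Extract the ordinary [M+H]⁺ of indapamide at m/z 366.0674 and fit its decline over time. The reasoning follows the signal from the vial to the plot.

As a compound leaves the column, electrospray turns some of it into ions, and software totals those within a chosen mass window. A calculated mass therefore works when it matches the ion actually formed. That becomes a concern when the analyte is impurity C, which may appear mainly at 147.0917 with little at its expected 149.1073, so that both must be extracted. This student is measuring the parent drug, which is properly followed as the protonated molecule. Having impurity C in the same vial does not change that.

Begin with the formula of indapamide, C16H16ClN3O3S. The monoisotopic contributions are 192.00000 for carbon, 16.12520 for hydrogen, 34.96885 for chlorine, 42.00922 for nitrogen, 47.98474 for oxygen and 31.97207 for sulfur. These sum to 365.06008, and a proton adds 1.00728, giving 366.0674.

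Next, extract that mass with a starting window of ±0.003 Da and integrate at the retention time of an indapamide standard. Within the linear range, area rises in step with concentration, so a calibration line converts one into the other. Dilute any aliquot that lies above that range, and correct for all dilution, including the quench.

Finally, connect concentration to time. With acid in large excess and the temperature constant, the usual starting model is first-order loss, dC/dt = −kC. Integration gives ln(C/C₀) = −kt, where C₀ is the starting concentration. A straight plot of ln(C/C₀) against time supports that model, and the half-life is then 0.693/k.

She should build that plot from the 366.0674 peak and take the negative of its slope as her rate constant.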